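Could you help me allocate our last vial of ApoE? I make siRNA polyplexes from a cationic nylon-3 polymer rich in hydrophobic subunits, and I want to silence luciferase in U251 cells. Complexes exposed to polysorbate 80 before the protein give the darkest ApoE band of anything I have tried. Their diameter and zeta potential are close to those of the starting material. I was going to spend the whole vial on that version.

Save most of the vial for a version without surfactant. Polysorbate 80 is useful on solid nanoparticles, but on polyplexes it can increase ApoE binding while removing nearly all cellular uptake. Neither your dark band nor your normal size and charge rules that out.

Begin with a check that costs no protein. Compare labelled polyplexes with and without polysorbate against free siRNA. Use 50 pmol per well in a 24-well plate, incubate for 24 hours in serum-free medium, and read by flow cytometry after trypan blue quenching, since your polymer clings to cell surfaces. A fall toward the free siRNA signal implicates the surfactant. This is worth doing because the effect has been examined in very few systems.

For the ApoE batch, let polymer and siRNA assemble for 30 minutes in 10 mM HEPES, pH 7.2. Add ApoE directly, starting at 12.5 µg/mL, for one hour at room temperature. Measure uptake and luciferase silencing against volume-matched uncoated complexes before scaling up. PEI gains little this way, but your hydrophobic carrier could gain roughly half again in uptake, with a smaller rise in silencing.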